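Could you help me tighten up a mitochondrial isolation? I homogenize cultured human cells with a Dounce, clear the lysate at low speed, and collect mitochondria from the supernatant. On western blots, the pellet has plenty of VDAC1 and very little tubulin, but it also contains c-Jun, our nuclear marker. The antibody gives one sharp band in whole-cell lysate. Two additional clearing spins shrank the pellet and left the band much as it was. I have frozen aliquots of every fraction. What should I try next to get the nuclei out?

Stop adding spins and probe those aliquots for histone H3, even if you have to order the antibody. In some human cells, including HepG2, c-Jun and Jun-D also reside in mitochondria. Your band could therefore come from a clean preparation, and further spinning would only cost you material. A sharp band in lysate tells you nothing about where the protein lives.

Run 15–20 µg each of the nuclear, cytosolic and mitochondrial fractions, with the same amount in every lane. H3 migrates near 17 kDa, so stop before the dye front runs off and transfer to a 0.2 µm membrane. Check first that the nuclear lane gives a strong H3 signal.

If the mitochondrial lane shows little or no H3 on a long exposure, with VDAC1 enriched and tubulin faint, keep the preparation regardless of c-Jun. If H3 is obvious, homogenize more gently next time, clear at 720 × g for 7 minutes, and spin only the upper 70% of the supernatant at 10,000 × g for 12 minutes.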